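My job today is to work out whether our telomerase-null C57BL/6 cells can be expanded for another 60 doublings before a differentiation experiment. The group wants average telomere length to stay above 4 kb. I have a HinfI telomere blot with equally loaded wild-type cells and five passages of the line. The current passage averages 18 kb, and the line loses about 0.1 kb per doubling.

These smears arise when HinfI cuts upstream of the telomere, leaving roughly 10 kb of mouse subtelomere attached to the repeats. Counting that DNA as reserve would promise 140 doublings, whereas removing it leaves only about 40.

I will plot each lane's mean length against its total telomeric signal, check linearity and extrapolate to zero signal to estimate the offset S. My forecast is then (18 − S − 4)/0.1 doublings, carrying through the uncertainty in S. The loss rate needs no correction. For now, I should plan on thawing an earlier passage.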